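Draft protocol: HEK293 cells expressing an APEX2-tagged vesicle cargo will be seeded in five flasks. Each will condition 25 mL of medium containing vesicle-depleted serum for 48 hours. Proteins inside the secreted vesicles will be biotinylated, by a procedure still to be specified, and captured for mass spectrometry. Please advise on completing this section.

Comments: The target begins as a minor component of a large volume. Reactions on such dispersed material can fall below detection, probably owing to dilution, even when they succeed in dense material nearby. Here, treating the flasks would label the cells but risk sending essentially unlabelled vesicles for analysis, so genuine cargo would be missed. The presence of the fusion is no safeguard. Specify that vesicles are pelleted before labelling:

1. Remove the medium before adding reagents, and clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes.
2. Concentrate about tenfold by ultrafiltration and precipitate with polymer.
3. Treat the undisturbed, unlysed pellet with 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute.
4. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse.
5. Proceed to capture only if the streptavidin smear exceeds that of a no-peroxide pellet.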